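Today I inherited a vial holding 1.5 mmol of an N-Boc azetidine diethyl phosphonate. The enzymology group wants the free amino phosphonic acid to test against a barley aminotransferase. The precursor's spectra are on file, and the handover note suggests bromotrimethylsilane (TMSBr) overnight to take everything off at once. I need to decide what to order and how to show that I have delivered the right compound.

If I rushed, I could label a mixture containing N-ethyl azetidine as pure. Both ester ethyl groups leave as ethyl bromide, which sits overnight beside the emerging amine. I am tempted to say that without base the nitrogen stays protonated, but dry TMSBr need not supply enough acid. Pumping the flask down tomorrow would not reverse any alkylation.

So I need a trap present from the start: 3-mercaptopropyl silica together with triethylamine. Base by itself could make matters worse. The precedent is limited to piperidines, so I will risk only 0.10 mmol. Four equivalents of thiol at 1.0 mmol/g means 0.40 g of dry silica, plus 0.40 mmol of triethylamine, in dry acetonitrile under nitrogen. I will drip in 0.80 mmol of TMSBr on ice, let it warm and follow it by LC-MS.

Then I will filter, evaporate and hydrolyze in aqueous methanol, washing the silica with that solvent too. I must desalt before seeking N-ethyl signals near 3.2 ppm, since triethylammonium mimics them. If they persist, I will use more thiol and less time.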